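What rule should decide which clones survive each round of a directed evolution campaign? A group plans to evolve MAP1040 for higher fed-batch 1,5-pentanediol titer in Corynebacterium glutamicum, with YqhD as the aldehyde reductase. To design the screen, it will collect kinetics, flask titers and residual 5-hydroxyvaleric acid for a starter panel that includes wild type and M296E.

A screen enriches whatever it scores, so its score must put known enzymes in the right order. Set wild type to 1. M296E then scores about 0.1 for catalytic efficiency, near 1 for flask titer and about 1.5 for batch titer. It also leaves acid in flasks, though none in batch. Selection for speed or flask acid clearance would therefore remove the better batch producer.

The reversal most plausibly arises because slower formation lets removal keep pace with a toxic aldehyde, although a smaller ATP and NADPH burden could account for it instead. Flask readings may miss the benefit through modest flux or imprecision. The screening rule follows from the mismatch in rankings.

1. **Measure activity without yet rewarding it.** Obtain kcat/Km from NADPH oxidation at 340 nm and 30 °C. Each 1 mL reaction contains 50–100 µg purified enzyme, 5–200 mM 5-hydroxyvaleric acid, 0.1 mM NADPH, 0.5 mM ATP, 10 mM MgCl2 and 100 mM HEPES at pH 7.5.
2. **Let fermenters set the direction.** Run wild type, wild type with a weaker promoter, and M296E as duplicate batches, recording diol, acid, biomass and chemically trapped aldehyde over time. Every later round depends on this result.
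3. **Derive the survival rule.** If both low-activity strains prevail, start by passing clones that match wild-type flask titer within error, with no acid penalty, and sample them across activity levels. If neither prevails, favor speed and examine the downstream reaction.
4. **Check against the real objective.** Confirm batch winners in fed-batch. With YqhD, M296E's edge diminishes, the culture stalls and acid collects. When this occurs, exchange YqhD for GOX1801, which eliminates the acid and gives about twice the fed-batch titer.

The group should hold off on any speed cutoff and complete step 2 before screening its library.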